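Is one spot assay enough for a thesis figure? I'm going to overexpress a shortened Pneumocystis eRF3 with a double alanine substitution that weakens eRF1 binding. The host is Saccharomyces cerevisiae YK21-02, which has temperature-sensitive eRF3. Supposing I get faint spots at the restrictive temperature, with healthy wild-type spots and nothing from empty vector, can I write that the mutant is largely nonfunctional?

Not yet. In that system, a weak binder can give faint growth and still grow well once the host's eRF3 is depleted. Your controls wouldn't reveal this. Possibly the inactivated protein keeps occupying eRF1, or possibly the mutant can't tolerate heat. The evidence is only qualitative, and not every lab gets the same result, so try it with your construct.

Build a strain with a tet-OFF promoter replacing the chromosomal eRF3 promoter, and use selective plates containing 7.5 μg/ml doxycycline. Verify by western that the host protein has disappeared. Add a partly defective mutant with normal binding to your controls, then spot everything in both strains at the same restrictive temperature. Put a duplicate of the new strain's plate at normal temperature. With proteins that assemble with themselves, even strong spots deserve this treatment, as the host's copy can cover up a defect.

Write "heat-sensitive" if growth returns only on the cooler plate, and "functional" if it returns on the hot one. Keep your proposed wording if it stays faint throughout.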